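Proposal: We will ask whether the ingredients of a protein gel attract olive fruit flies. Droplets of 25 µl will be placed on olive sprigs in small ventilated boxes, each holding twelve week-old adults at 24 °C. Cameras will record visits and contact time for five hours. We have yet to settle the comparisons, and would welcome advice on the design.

Review: Your treatment delivers a physical body along with its chemistry. Adding any material has consequences of its own, and a control lacking that material assigns them all to the active component. In fluid experiments, acid and base feeds that switch a surfactant on and off create vortices that seem to be its work, yet the feeds stir up vortices when no surfactant forms.

Here the gel could collect visits regardless of its protein, making the recipe look better than it is. Drosophila suzukii visits and stays at non-nutritive agar far more than at water. For olive flies that is only a suspicion, but an easy one to settle.

Since a water blank may set too low a baseline, pair the bait directly with 25 µl of agar free of sugar, dye and preservative. Pilot 1–2% gels for a similar shape lasting five hours, and randomise sides. Add boxes offering agar against water, which should reveal whether your species responds to the blank. Analyse each pairing separately, and base the claim on the bait-to-agar ratio.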